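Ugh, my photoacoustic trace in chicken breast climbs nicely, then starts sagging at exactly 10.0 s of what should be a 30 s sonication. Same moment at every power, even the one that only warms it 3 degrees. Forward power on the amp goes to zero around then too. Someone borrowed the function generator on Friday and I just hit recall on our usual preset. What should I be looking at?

Check the generator's burst settings first. A cutoff at exactly 10.0 s regardless of power, with forward power vanishing, means the drive is stopping and your tissue is simply cooling. The preset was probably overwritten on Friday.

Cycle count divided by frequency gives the burst duration, so at 1 MHz, ten million cycles is 10 s and you need thirty million. If you pulse, check the number of pulses and repetition rate. Next likeliest is a 10 s gate from another instrument or your control script, especially if the preset now uses external gating. An amplifier timeout comes last, and a thermal trip would vary with power.

To tell them apart, disconnect the amp and run the generator into a scope terminated in 50 ohms, with any gate on the second channel. If the gate drops at 10 s, lengthen it at its source. If only the RF stops, fix the burst setting or any scripted output-off command. If both last 30 s, look at the amp's timer, blanking input and interlock.

For a continuous exposure, you can get going today by disabling burst and timing the output manually. Before reconnecting, check frequency, amplitude and output load, since switching between High Z and 50 ohms can double the real voltage for the same displayed value. Then save the corrected preset to USB.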